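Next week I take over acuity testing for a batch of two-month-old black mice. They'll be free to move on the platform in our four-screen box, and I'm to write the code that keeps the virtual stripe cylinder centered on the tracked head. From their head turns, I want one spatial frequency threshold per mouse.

Most people would snap the cylinder to each new head position. But shifts that fast leave mice looking agitated, and sometimes a flinch moves the cylinder and draws another flinch. Probably the shift startles them, though tracker jumps might be the culprit. I'll low-pass filter the centering position alone, using a moving average, and lengthen it with live mice until the back-and-forth ends. Twenty frames is one workable setting. Longer windows add lag and spatial frequency error, so I'll keep the shortest that works for the whole batch.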